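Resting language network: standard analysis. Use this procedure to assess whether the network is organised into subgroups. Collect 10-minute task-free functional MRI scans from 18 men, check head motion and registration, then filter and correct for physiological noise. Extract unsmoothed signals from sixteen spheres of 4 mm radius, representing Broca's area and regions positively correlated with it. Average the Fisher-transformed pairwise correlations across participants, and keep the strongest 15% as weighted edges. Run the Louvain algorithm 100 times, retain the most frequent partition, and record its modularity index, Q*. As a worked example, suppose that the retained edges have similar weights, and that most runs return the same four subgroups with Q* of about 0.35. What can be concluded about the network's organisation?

Sixteen regions give 120 possible pairs, so keeping 15% leaves 18 edges, or 2.25 per node on average. With similar weights, this is effectively a very sparse binary graph. The question is how much modularity Louvain would find in such a graph without any true subgroups.

For four modules of similar total degree, Q* is approximately the fraction of edges within modules minus 0.25. A value of 0.35 therefore requires only about 11 of the 18 edges to fall within groups chosen specifically to maximise that count. Sparse graphs make this easy. A simple chain of sixteen nodes, cut into four equal pieces, scores about 0.55, and random graphs of this size and density would be expected to reach roughly 0.35 to 0.45. Chance is thus large enough to account for the entire value, and the familiar benchmark of 0.3 does not apply.

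Agreement across runs offers no protection, because every run receives the same graph. It shows that the optimum is easy to find, which can be equally true of a random network. Motion checks and physiological correction do not address this problem either.

The result therefore does not establish that the language network is organised into subgroups, although it does not exclude them. The four groups are only a descriptive partition. Q* should be compared with values from about a thousand rewired graphs preserving degrees and weights, each optimised identically, and 0.35 will probably be unexceptional. Any claim of subgroups would also need membership to persist across thresholds and resampled participants.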